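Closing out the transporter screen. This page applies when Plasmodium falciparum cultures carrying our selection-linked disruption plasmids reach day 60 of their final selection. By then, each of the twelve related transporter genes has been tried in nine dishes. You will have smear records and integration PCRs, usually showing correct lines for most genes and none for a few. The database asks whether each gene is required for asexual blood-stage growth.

1. Enter genes without lines as "Undetermined (no integrants recovered)". Nine dishes share any construct or locus defect.
2. Omit them from essential totals. Perhaps a sixth of dispensable genes fail, so most failures in redundant families can be technical. This rate is uncertain, so check it using known dispensable targets.
3. Seek a verified knockout elsewhere, or excise the gene conditionally, which separates editing from survival.
4. Confirm excision and follow growth beside mock-treated controls for about four cycles. Enter "Essential" only if multiplication stops.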